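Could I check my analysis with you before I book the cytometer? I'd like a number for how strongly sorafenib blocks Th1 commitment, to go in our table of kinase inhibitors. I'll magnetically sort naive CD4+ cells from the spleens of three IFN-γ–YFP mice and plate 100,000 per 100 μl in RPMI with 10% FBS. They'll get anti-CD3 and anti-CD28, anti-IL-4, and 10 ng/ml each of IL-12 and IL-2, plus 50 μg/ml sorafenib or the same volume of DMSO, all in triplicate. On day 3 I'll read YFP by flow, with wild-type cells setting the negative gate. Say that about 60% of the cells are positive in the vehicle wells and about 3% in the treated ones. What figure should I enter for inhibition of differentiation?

The arithmetic would be 1 − 3/60, or 95%, but let me convert that dose first. Sorafenib is about 465 g/mol, so 50 μg/ml is roughly 110 μM, or 80 μM if you weighed the tosylate. It commonly kills cultured cells at around 10–20 μM, even with serum binding much of the drug. You're several times above that for three days, with freshly isolated naive T cells, so I'd expect most of them to die.

Dead cells leak YFP, and cells killed early never make it, so they would score as negative. Your wild-type gate can't distinguish them from living cells that failed to commit. Even gating on the few survivors would leave you measuring badly stressed cells.

I'd titrate from about 0.1 to 10 μM with matched DMSO, adding a viability dye, counting beads and a division-tracking dye. Then calculate inhibition among live cells at doses that preserve survival, comparing cells with similar division numbers.

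Don't enter a figure from this design, because that 95% would most likely be reporting toxicity.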